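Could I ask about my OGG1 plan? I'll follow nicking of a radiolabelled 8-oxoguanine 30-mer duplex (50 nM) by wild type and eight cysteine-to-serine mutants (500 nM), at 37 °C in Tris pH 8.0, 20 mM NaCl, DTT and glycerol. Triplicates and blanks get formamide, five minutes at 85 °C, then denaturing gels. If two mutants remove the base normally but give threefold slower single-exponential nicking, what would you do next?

OGG1 first removes 8-oxoguanine, then cuts the resulting abasic site by a much slower β-elimination. With enzyme in tenfold excess you are watching a single turnover, and since your gel samples get no alkali treatment, nicking should mainly report that second step.

I wonder whether the mutants could simply be letting go of the abasic intermediate, so that poor occupancy looks like slow chemistry. To lose threefold that way, only about a third of the DNA could be bound, which at 500 nM enzyme means a dissociation constant of roughly 1 µM. OGG1 normally holds abasic DNA with roughly nanomolar affinity, and your 20 mM NaCl favours tight binding. A serine substitution would have to weaken that around a hundredfold or more while leaving base removal intact. That is unlikely, so I would read these as modest, selective defects in the lyase step.

Next I would locate the two cysteines on the DNA-bound structure, relative to the catalytic Lys249 and the pocket that retains the excised base. Threefold is only about 0.7 kcal/mol in barrier height, which suggests a small change in positioning, not loss of an essential catalytic group. Then I would compare the mutants with wild type on a preformed abasic duplex, with and without 8-bromoguanine, which stimulates the lyase reaction from that pocket. That would help distinguish a defect in elimination itself from weaker assistance by the retained base.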